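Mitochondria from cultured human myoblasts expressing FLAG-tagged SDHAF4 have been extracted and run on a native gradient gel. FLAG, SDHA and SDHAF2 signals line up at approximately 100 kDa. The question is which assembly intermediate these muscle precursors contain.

Gels sort by mobility, so overlapping signals establish only equal travel. Disorder can slow a complex, while self-association moves a small protein upward unaccompanied. Hence mass arithmetic cannot identify the band, and mobility must be measured. Run purified single proteins and assembled candidates beside the sample. If adding SDHAF4 moves SDHA complexes to about 150 kDa, elimination favors SDHA–SDHAF2 at 100 kDa, with FLAG marking separate oligomers. Check that premise yourself, as laboratories report conflicting positions. Because detergent and lipid also influence membrane proteins, eliminate those only after matching conditions or spiking the extract.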